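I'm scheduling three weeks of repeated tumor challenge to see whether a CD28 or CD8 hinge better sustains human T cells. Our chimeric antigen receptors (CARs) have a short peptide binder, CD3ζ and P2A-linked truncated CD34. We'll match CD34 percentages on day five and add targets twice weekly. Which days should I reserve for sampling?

Your whole calendar rests on a label that vouches for an ability it doesn't measure. Labels can stay bright while a harder requirement fails: drug-arrested Leishmania parasites may remain fluorescent and intact yet never divide again.

Similarly, a CD34-positive cell may be unable to respond. For unexplained reasons, one of two closely related constructs can produce the marker with almost no CAR. You could spend three weeks recording poor persistence in cells that were never armed.

Reserve day five for an anti-CD3ζ western blot, and postpone matching until you've read it. Use five million cells per construct, an untransduced control and an antibody against the cytoplasmic region. Compare the CAR bands above endogenous 16 kDa CD3ζ, correcting for loading and CD34-positive fraction. If they're similar, start, and sample before each challenge. If one is faint, spend those weeks sequencing that construct and testing it marker-free.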